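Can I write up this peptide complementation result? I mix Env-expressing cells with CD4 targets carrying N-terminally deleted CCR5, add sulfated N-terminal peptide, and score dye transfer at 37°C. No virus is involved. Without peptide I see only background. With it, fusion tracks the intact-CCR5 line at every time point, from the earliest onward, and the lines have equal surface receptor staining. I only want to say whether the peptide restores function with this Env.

Yes. Direct coculture misleads when an Env uses the peptide poorly, apparently because it inactivates before the slow, peptide-dependent engagement of truncated CCR5 finishes. That situation calls for about two hours of fusion arrest near 27°C, with peptide throughout, before warming. Your peptide wells already keep pace with intact CCR5 at equal receptor density, so there is no lag or shortfall for that mechanism to explain. Keep your protocol. Subtract the no-peptide fused fraction from the with-peptide fraction, divide by the intact fraction, and report restoration for this Env.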